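Can treating two things identically decide which one wins? Consider grid cells, neurons whose joint activity traces a doughnut shape. Keep only the most active moments, and real recordings beat simulations that lack oscillations. Keep random moments, and the simulations win. High activity probably marks dependable signal in the recordings and chance noise in the simulations.

What carries over is that a uniform choice can sit near one competitor's best and far from another's.

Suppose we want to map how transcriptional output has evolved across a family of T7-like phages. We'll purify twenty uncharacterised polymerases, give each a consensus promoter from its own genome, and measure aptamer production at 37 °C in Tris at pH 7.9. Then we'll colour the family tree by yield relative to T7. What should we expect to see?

Again, one setting serves a varied field, so each score mixes ability with how well that setting fits. Our pH corresponds to the selection rule, and T7 to the dataset it favours, though the likeness is in the logic alone. Any branch preferring another acidity will look feeble, and we might announce an evolutionary loss of activity where there is only a changed preference.

No analogy gives us the direction. It is simply known, from very few examples, that mined phage polymerases can peak sharply around pH 6.5. Ordinary T7 buffer understates these about two- to sixfold, and even 7.0 can leave most of the rise unseen. So put 40 mM MES at 6.5 into the first screen, alongside HEPES at 7.5. Read everything in one neutral dye buffer, and titrate weak enzymes from pH 6 to 9 in half-unit steps before colouring any branch.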